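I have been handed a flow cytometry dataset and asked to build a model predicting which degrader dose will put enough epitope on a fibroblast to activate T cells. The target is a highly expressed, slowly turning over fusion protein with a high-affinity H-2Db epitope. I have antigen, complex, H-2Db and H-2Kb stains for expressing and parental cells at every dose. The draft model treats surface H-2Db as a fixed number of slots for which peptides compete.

I cannot assume fixed slots. If peptides limit class I export, this burst could add H-2Db molecules as well as replace their cargo. Using epitope per H-2Db would then understate display and could make me recommend too much drug. I will fit the complex signal after subtracting stained parental background, and let total H-2Db vary with dose. An H-2Db rise with flat H-2Kb and unchanged parental cells would support added supply. No general effect size is established, and fibroblast totals may not move, so I must estimate that term from these data.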